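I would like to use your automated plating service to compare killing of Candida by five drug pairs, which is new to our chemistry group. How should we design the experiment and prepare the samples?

I would run a time-kill experiment, counting survivors from each pair against each drug alone. Pilot one pair first.

1. Measure each drug's minimum inhibitory concentration (MIC) against a reference strain such as C. albicans SC5314, using biosafety level 2 facilities.
2. Set up each drug alone, each pair, a solvent control, a medium blank and a killing control (amphotericin B, 2 to 4 µg/ml). Start at one and four times the MIC, or a fixed soluble concentration for inactive partners, with matched DMSO at 1% or less.
3. Dilute an overnight culture to 100,000 cells/ml in 5 ml of MOPS-buffered RPMI per tube, and shake at 35 °C.
4. Sample at 0, 6, 24, 48 and 72 hours. Vortex first, since yeast settles quickly.
5. Pellet, wash and resuspend samples in the same volume of PBS to limit drug carryover. Keep them cool for plating within about two hours, from undiluted to 1:100,000.
6. Repeat on three separate days.

Synergy conventionally means 100-fold fewer survivors than with the better single drug, and fungicidal means 1,000-fold fewer than at the start. If your pairs include fluconazole, rank them by the 72-hour counts, since survivors can regrow after strong early killing.

Before starting, confirm organism acceptance, sample format and plating slots with us. If prompt delivery is impossible, plate by hand, as counts drift in transit.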